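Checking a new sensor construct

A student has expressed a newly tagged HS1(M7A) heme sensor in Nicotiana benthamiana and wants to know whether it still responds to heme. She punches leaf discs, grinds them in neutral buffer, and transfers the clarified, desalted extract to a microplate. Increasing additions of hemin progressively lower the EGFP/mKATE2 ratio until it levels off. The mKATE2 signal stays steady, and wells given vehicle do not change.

Hemin can fail as a control when intact discs are bathed without surfactant, probably through poor uptake. Reports are mixed, so check such tissue using 5-aminolevulinic acid to raise heme and gabaculine to lower it in cytosol, plastids or mitochondria, since nuclei respond little.

Here the sensor is in solution, where hemin reaches it directly, so the ordinary titration is appropriate. Subtract matching sensor-free blanks from each channel, divide EGFP by mKATE2, normalize to vehicle, and plot against added hemin. The saturating decline supports her conclusion that the construct responds.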